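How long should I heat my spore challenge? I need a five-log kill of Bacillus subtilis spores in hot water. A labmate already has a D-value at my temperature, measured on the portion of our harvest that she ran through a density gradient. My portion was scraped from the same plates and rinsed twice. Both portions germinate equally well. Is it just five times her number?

Best answer: That will probably be too short. Lightly washed spores, especially from plates, survive wet heat better than purified spores of the same harvest, even when germination, core water and calcium dipicolinate match. There is no established conversion factor, so measure your own portion. Heat it at your working temperature, plate timed samples, and plot log10(N/N0), where N/N0 is the surviving fraction. Read where the curve reaches −5, since multiplying D works only for a straight line. Add heating lag and a batch margin, then confirm the hold with those twice-rinsed spores.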